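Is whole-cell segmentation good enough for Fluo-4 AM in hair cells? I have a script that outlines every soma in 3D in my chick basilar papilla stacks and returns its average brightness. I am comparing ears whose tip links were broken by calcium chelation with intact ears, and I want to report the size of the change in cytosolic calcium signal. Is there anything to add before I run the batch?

Yes, cut each mask at half the cell's height and keep the basal part. The upper soma contains spots of dye, apparently stuck inside organelles, that remain bright when transduction ends. Averaging them in will understate your effect, even with short loading at room temperature.

Check a few lengthwise intensity profiles from both groups, and move the cut lower for everyone if spots cross it. Then divide the average within each trimmed mask by the matched intact mean. Measured this way, losing tip links should remove around half the fluorescence.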